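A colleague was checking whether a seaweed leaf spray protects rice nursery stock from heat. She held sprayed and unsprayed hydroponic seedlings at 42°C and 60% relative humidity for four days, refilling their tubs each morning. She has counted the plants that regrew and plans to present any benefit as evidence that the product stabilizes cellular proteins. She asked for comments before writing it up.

These counts cannot establish that mechanism, because a spray could save plants simply by slowing transpiration. Over several hot days, leaves can lose water faster than submerged roots supply it, until the shoots die. Repeat both treatments at 60% and near 100% humidity, tracking leaf water content and temperature. Expect moist air to rescue some unsprayed plants, although it limits evaporative cooling. If the spray's benefit shrinks there, water retention probably contributes. Any benefit that persists suggests further protection worth investigating. Choose an exposure that leaves some deaths at both humidities.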